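Every purification divides a sample, and the target may end up in the part that nobody examines.

Toxicologists gauge lung inflammation by counting cells rinsed from mouse airways. Some very damaging fibres yield unimpressive counts, possibly because the cells stay trapped in congested tissue, which the count never sees.

Marine biologists lose bacteria to prefilters meant for far larger organisms, probably because fibrous material catches small cells within its depth. In both fields, a meagre catch can be mistaken for real scarcity.

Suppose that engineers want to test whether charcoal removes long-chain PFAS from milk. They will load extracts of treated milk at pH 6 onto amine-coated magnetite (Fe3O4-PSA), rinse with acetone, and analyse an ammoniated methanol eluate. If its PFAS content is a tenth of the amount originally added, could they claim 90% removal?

Here too, something is set aside before counting, so losses in handling can pass for absence. The acetone rinse occupies the place of the tissue or prefilter, and the charcoal would get credit for its work.

Fortunately, this missing portion is easy to collect. Although weak anion-exchange cartridges keep PFAS through organic rinses, these particles surrender them to plain acetone, probably leaving little for the later eluate. The engineers should defat extracts before loading, sonicate the particles in 2 mL of acetone for 30 seconds, and submit that acetone in fluoropolymer-free vials, for treated and untreated milk alike.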